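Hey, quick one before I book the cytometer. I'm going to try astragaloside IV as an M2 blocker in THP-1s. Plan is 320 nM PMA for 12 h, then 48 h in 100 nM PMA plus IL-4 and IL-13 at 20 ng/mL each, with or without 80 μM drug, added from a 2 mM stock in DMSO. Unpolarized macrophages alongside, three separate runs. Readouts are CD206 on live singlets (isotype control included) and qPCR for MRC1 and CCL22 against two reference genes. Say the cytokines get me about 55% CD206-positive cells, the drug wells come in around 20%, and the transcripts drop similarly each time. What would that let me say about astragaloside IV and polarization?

As planned, it would only show that astragaloside IV plus a lot of DMSO lowers M2 markers. You couldn't credit the drug.

Getting 80 μM from a 2 mM stock is a 1 in 25 dilution, so the drug wells get 4% DMSO for 48 h and the comparison wells get none. That's forty times the usual 0.1%, and enough to stress or kill THP-1s and broadly change transcription. The solvent alone could plausibly take CD206 from 55% to 20% and pull MRC1 and CCL22 down with it. Live gating won't remove stressed survivors, reference genes won't correct for a weaker cytokine response, and three runs would just repeat the same confound.

Before you book, make a stronger stock. If it dissolves, 80 mM gives 0.1% DMSO, and 40 mM gives 0.2%. Check that nothing precipitates in the medium, match the DMSO in every well, and record viability and cell yield. If the drop holds against cytokines plus vehicle, with healthy cells, you can say the drug inhibits IL-4/IL-13-driven M2 marker induction in THP-1s.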